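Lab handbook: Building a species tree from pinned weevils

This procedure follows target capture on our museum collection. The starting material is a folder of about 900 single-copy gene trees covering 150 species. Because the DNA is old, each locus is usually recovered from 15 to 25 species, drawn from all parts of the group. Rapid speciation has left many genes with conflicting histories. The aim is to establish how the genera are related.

1. Run Asteroid and unweighted ASTER alongside ASTRAL-III, because scattered absences here exceed 80% per gene. Hybrid weighted ASTRAL leads at 20–60% missing but can lose to ASTRAL-III on such sparse loci.
2. Supply the original trees, since adding supports can arbitrarily resolve polytomies.
3. Flag conflicting clades, because evidence for the ranking is limited. Asteroid is usually the most accurate of the three, and ASTRAL-III can falter above 90% missing.
4. Recount and map absences for each new batch, since loci confined to clades favor support-weighted ASTRID instead.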